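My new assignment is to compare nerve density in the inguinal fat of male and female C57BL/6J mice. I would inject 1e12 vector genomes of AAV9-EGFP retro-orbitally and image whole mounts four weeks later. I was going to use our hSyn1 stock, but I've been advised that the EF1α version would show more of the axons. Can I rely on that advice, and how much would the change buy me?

Yes, I can expect EF1α to reach the fibres I need. With this strain, capsid, dose, route and interval, it labels both tyrosine hydroxylase (TH) and CGRP axons throughout the depot. It won't necessarily label every one, so I should report labelled axon density. It will also light up more non-neuronal cells.

How much I gain depends on our hSyn1 stock. That promoter can miss both classes and leave only scattered fibres, which anti-GFP staining would not fix. A comparison between sexes would then ignore much of the innervation. But results with it aren't uniform across labs, and ours may be adequate.

I'll therefore pilot both vectors in each sex, changing only the promoter, with saline-injected tissue to define autofluorescence. I'll co-stain for GFP, TH and CGRP and score how much of each marked population carries the reporter. Coverage comes first, and background only breaks a tie.

If hSyn1 covers both classes, I'll keep it for its cleaner images. If it misses a class that EF1α labels, the whole study gets EF1α.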